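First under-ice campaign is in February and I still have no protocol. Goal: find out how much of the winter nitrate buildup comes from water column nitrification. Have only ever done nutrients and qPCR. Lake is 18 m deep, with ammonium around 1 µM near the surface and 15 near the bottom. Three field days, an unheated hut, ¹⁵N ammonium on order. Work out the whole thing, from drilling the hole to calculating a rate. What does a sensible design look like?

Incubate ¹⁵N-spiked bottles in the lake, then compare depth-integrated rates with the nitrate buildup. Use two consecutive days for incubation and the third a month later for another nitrate inventory.

1. Check the ice, auger a hole, and profile temperature and oxygen. Sample around 2, 6, 10, 14 and 17 m, including nutrients and qPCR.
2. Overflow four 250 mL glass bottles per depth, keeping them shaded and unfrozen in a cooler of lake water.
3. Add tracer at about 10% of ambient ammonium, 0.1 to 1.5 µM. Give one bottle per depth 1 mM allylthiourea as an inhibited control.
4. Take time-zero samples from separate spiked bottles. Filter at 0.2 µm and freeze.
5. Hang the bottles, bubble-free, at their collection depths for 24 hours, then filter and freeze likewise. Keep filters inside your coat so they don't ice up.
6. Send samples for denitrifier analysis of nitrate plus nitrite, warning the lab that they are enriched.
7. Multiply the rise in ¹⁵N atom fraction by the nitrate plus nitrite concentration, then divide by days and the labeled fraction of ammonium. Regenerated ammonium can dilute the label in the small surface pool and bias rates low, so if possible measure the starting and final fractions there and use their mean.

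Multiply each rate by its layer volume and the days between surveys, sum, and divide by the nitrate inventory increase. Values above 100% suggest nitrate loss or changing rates, while a shortfall points to sediments or inflows. Rehearse once outdoors beforehand.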